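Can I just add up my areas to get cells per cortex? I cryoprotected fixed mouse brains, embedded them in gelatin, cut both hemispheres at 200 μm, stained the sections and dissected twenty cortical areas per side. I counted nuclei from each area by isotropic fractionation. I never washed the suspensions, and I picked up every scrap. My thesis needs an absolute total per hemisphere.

Best answer: Plain addition could leave you about 25-30% short. Slicing and handling so many fragments can lose nuclei invisibly, even without washing. Since you sectioned both sides, multiply each hemisphere's sum by about 1.4, which suits your workflow, and call it an estimate using a borrowed factor. Evidence for that value is limited, so allow at least 1.25-1.6. When possible, calibrate with a few more mice: count one cortex unsectioned, process its partner your usual way, and divide the intact count by the regional sum to get your own factor.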